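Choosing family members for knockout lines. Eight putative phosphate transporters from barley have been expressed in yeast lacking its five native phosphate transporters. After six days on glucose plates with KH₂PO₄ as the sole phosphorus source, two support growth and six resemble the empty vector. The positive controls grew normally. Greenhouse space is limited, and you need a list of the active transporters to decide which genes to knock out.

Do not drop the six yet. These plates require each protein to supply all the cell's phosphorus, so a weak transporter can look inactive. Retest with and without 1 mM glycerol-3-phosphate (G3P), which sustains basal growth and can let a small contribution show.

1. Make phosphate-free yeast nitrogen base with ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose, at pH 5.8. Use a glucose-active promoter, and exclude galactose if the strain carries galactose-inducible PHO84.
2. Add 0, 0.1, 1 or 10 mM KH₂PO₄, balancing potassium with KCl. Split each batch, and add filter-sterilized G3P to one half after cooling.
3. Pregrow cells in selective medium with 1 mM G3P to an OD₆₀₀ of 1. Wash them and withhold all phosphorus for four hours.
4. Adjust to an OD₆₀₀ of 0.5 and spot 5 µL of tenfold dilutions. Every plate needs the mutant with empty vector, the mutant with a known transporter, and the wild type with empty vector.
5. Incubate at 28°C. Read G3P plates at about three days and the others for up to six.
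6. Score against the empty-vector mutant on the same plate, since G3P feeds it too. Use the phosphate levels that best separate the controls.
7. Confirm in liquid with 1 mM each of G3P and phosphate, using at least three biological replicates. Growth over about 28 hours and phosphorus per dry mass, in washed cells harvested at an OD₆₀₀ of 1, should both exceed the vector values.

List genes that rescue on phosphate alone as best supported. Retain those with a phosphate-dependent advantage on G3P as probable weak transporters. An equal advantage on G3P alone does not qualify.

The supplement has been tried on few proteins and its dose is not optimized, so check decisive cases by radiolabeled phosphate uptake. Only the plant work can establish a role in barley.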